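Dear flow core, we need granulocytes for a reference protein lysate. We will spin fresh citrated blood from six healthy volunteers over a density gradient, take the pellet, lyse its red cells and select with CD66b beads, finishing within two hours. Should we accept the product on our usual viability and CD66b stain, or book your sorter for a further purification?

Thanks for the details. The common fear is that granulocytes will die during preparation, but two hours from fresh blood is a normal working time.

You are letting one antigen both select the cells and vouch for them. That misleads when the starting material holds a second population with the same antigen. It can happen with the mononuclear layer in sepsis, where CD66b-low CD14⁺ monocytic cells bind the beads alongside granulocytic cells and inflate the apparent purity. For those samples we would insist on CD14 staining.

You, however, are starting from the pellet of healthy blood. Monocytes stay up at the interface, and the white cells below are overwhelmingly granulocytes even before selection. This is the textbook setting for CD66b, and sorting would only add handling. Use the beads, run your usual viability and CD66b stain, and make the lysate promptly.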